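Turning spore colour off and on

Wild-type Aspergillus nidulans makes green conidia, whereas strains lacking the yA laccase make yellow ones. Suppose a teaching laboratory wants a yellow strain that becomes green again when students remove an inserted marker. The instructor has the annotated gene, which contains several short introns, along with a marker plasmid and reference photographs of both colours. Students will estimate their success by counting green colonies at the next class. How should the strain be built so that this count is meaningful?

Choose the site for what will remain there afterwards. Cre removes a marker between directly repeated loxP sites but leaves one 34 bp copy, plus any outer cloning sequence.

An intron seems a natural hiding place for this scar. Fungal introns, however, are often only about 50 bp long, and a scar in one can reduce gene function considerably although donor, branch point and acceptor all survive. A loxP hairpin may hinder splicing, though that explanation is untested. Successful excisants could turn green late or faintly and go uncounted.

Instead, join the homology arms about 7 bp upstream of a well-supported start codon, without deleting anything. The cassette separates promoter from coding sequence, while its eventual scar may be barely noticeable. Write out the excised allele, trim cloning remnants, and pick an orientation that introduces no start codon.

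This advice has a narrow basis, and experience differs among laboratories. Before the course, confirm several excisants by PCR and grow them beside the yellow parent and wild type from equal inocula. Set the counting day and colour standard from when and how strongly they turn green.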